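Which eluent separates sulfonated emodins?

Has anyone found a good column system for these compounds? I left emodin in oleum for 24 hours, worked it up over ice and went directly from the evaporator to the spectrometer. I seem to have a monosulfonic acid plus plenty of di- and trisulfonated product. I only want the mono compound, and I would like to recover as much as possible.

**Best answer:** Silica with 10:1 ethyl acetate/ethanol works, but your recovery depends far more on when you run the column. First stir everything in acetonitrile/hexane for around three hours, without heating.

Aromatic sulfonation can run backward once the excess sulfur trioxide is gone. You might expect only the most labile group to come off, leaving you stuck with a disulfonic acid. With emodin, however, both the di and tri compounds disappear, and essentially a single monosulfonic acid remains. The impurities you plan to remove are therefore a source of product.

Skip any base wash or exhaustive drying, as leftover acid and moisture probably cause the hydrolysis. That explanation hasn't been tested in detail, and the behavior is only established for this substrate, so monitor your flask.

Take NMR samples at one and three hours from each layer and any precipitate, since a compound can vanish from one phase just by moving to another. Use an internal standard to verify product growth, and look out for regenerated emodin. Load the column when the polysulfonated peaks are gone.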